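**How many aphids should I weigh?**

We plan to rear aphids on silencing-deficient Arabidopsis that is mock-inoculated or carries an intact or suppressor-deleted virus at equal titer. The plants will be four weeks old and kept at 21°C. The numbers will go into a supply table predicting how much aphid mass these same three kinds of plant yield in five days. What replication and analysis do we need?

**Best answer**

Weight is an endpoint that several processes can lower. That causes trouble when equal endpoints are read as equal causes, because one process may have replaced another. On hosts like yours, intact virus can apparently make plants toxic, while the deletion virus deters feeding. Matching growth therefore couldn't show that the suppressor does nothing, or that the host mimics normal infection.

Your table makes neither claim. It predicts mass on the very plants you are testing, and a microgram lost counts the same whatever the reason. You need no feeding recordings or recovery tests.

Weigh at least 24 day-old nymphs per treatment, spread across independent plants, and reweigh after five days. Calculate (ln final weight − ln initial weight)/5, and tabulate growth rates and final weights with confidence intervals.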